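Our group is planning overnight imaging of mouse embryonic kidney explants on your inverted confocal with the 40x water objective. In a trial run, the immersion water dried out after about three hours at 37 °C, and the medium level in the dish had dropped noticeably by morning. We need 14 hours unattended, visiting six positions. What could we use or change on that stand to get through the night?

I'd replace the water with a non-evaporating immersion fluid of matching refractive index (about 1.33), such as Zeiss Immersol W, and humidify the dish separately. Check that the fluid is approved for the objective. An automatic water dispenser also works if the stand has one, while a 20x dry objective is the safest fallback if you can spare some resolution.

- Use a generous drop and spread a film under all six positions. Keep the explants close together in one dish and slow the stage so the drop follows.
- Use a lidded stage chamber with prewarmed, humidified 5% CO2 at low flow, and fill its reservoir with sterile water. Keep the lid slightly warmer than the dish to prevent condensation.
- For submerged cultures, cover the medium with equilibrated, embryo-tested mineral oil, unless you're using lipophilic drugs, which partition into it. For explants at an air-liquid interface, use a gas-permeable foil lid and surround the dish with wet tissue.
- Warm everything for at least two hours, set the correction collar at 37 °C, and use hardware autofocus if available, checking that it locks with the new fluid. Leave 20 to 30 µm of spare stack depth, as the explants flatten and grow.

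Rehearse overnight with a dish of medium and all six positions, weighing it before and after. Aim to lose less than about 5% of the medium.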